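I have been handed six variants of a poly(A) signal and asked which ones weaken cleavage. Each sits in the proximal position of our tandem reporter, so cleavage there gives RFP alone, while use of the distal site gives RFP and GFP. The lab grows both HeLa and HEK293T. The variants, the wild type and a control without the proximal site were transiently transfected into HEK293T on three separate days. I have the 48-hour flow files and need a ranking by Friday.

Does the delivery route matter for this question? It would if I were comparing cell lines. A transfected reporter can make two lines look alike even when their own genes use poly(A) sites differently, and I would then integrate it with piggyBac before trusting the comparison. But every construct here went into HEK293T. The thing being varied is the site, and transient transfection is adequate for ranking sites within one line. I can use the files I have.

I will gate on live, single, RFP-positive cells and take the median log2(RFP/GFP) for each sample. From that I will subtract the value of the same day's control lacking the proximal site. A higher score means more proximal cleavage, so the variants that weaken the signal will fall below wild type.

The three transfection days are my replicates. I should check that GFP stays above background for the strongest sites, since otherwise they could appear tied. Then I will plot each variant's difference from wild type with its uncertainty and report the order as measured in HEK293T.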